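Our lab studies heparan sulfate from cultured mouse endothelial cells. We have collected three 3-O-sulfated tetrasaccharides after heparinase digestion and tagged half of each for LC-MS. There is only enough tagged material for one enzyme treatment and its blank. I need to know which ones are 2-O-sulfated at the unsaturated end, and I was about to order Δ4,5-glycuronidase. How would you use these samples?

Spend your one treatment on Δ4,5 2-O-sulfatase. Glycuronidase often stalls on this class of tetrasaccharide regardless of 2-O-sulfation, so an intact peak would settle nothing.

Against each blank, look for the parent declining as a compound 79.96 Da smaller rises at another retention time. That indicates the sulfate, while no change suggests its absence.

Next, scan the untagged halves alongside sulfated and unsulfated references. Expect the band around 232 nm to sit about 2 nm shorter with terminal 2-O-sulfation. Treat any conflict between the two measurements as unresolved.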